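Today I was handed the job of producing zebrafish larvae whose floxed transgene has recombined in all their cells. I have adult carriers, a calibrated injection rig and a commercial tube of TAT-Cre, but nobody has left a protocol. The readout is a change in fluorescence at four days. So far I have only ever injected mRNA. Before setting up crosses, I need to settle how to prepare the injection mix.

My instinct says 100 pg, but that habit comes from mRNA, which keeps making protein. Here the embryo gets only what I inject, and 100 pg would do nothing visible. I need about 1 ng, so I will put 1 nL of 1 µg/µL into the zygote's cell. Roughly two in three carriers should end up healthy and completely recombined. Halving that to be gentle would give me mainly mosaics, while clear harm is expected at ten times as much. My lot could differ, so if the larvae look well but patchy, I will double the dose.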